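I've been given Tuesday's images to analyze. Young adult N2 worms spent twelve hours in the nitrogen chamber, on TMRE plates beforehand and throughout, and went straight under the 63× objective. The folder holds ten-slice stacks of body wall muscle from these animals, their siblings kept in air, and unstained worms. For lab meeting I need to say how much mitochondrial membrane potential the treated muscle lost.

TMRE in severely hypoxic muscle labels two things: polarized mitochondria and mitochondrial protein aggregates. Wild-type animals form these aggregates too, so N2 is no exception. If bright puncta covered a tenth of my mask at three times the remaining brightness, the mean would read 20% high and could conceal a real loss.

My main job is therefore to take the puncta out. I'll subtract the unstained background and segment mitochondria generously in unsaturated, in-focus slices. A strict threshold or maximum projection would favor the aggregates. Next I'll tune a spot detector against blinded hand annotations, lock its settings for both groups, and remove each spot with a margin of about one resolution width. Each worm contributes its median remaining intensity, normalized to Tuesday's air controls. Puncta per field and excluded area get their own plots.

I don't know how large the bias really is, so I'll also run the analysis without exclusion. The control overlays should lose very little area. I'll request an aggregate reporter to check the detector, and FCCP to confirm that the retained signal collapses.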